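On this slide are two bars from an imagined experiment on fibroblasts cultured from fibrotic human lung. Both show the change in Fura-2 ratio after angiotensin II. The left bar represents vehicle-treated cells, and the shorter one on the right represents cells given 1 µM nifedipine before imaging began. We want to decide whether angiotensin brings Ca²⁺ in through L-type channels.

Each bar is a peak minus a starting value, so you can shorten it just by raising the start. Nifedipine can do that in lung fibroblasts, and even a passing rise might leave the stores depleted. Support for this effect is still narrow, so find out what your own cells do.

Before reaching for any blocker, substitute about 50 mM KCl for equal NaCl, then confirm that angiotensin works. If responsive cells show no entry with potassium, you have little reason to suspect L-type channels.

Next, on new coverslips, film the part this slide leaves out. Capture two minutes before nifedipine and all five to ten minutes of its wash-in, protecting it from light. Measure every cell against its own pre-drug ratio, and run vehicle alongside.

If the drug lifts Ca²⁺, these bars cannot identify the channel, and you need an unrelated blocker, vetted the same way. If the line stays level, go on to angiotensin. I'll accept L-type involvement when a blocker that does nothing alone weakens both potassium-evoked entry and the angiotensin response.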